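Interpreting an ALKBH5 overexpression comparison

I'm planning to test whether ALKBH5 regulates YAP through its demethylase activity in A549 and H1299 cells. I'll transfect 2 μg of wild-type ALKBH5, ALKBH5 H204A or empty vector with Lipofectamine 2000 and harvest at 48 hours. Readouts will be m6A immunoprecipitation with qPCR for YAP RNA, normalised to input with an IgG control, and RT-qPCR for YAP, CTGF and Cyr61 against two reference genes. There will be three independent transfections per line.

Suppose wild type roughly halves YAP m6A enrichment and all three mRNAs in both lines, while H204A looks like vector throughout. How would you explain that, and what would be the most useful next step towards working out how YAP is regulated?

Let's first ask whether H204A could look like vector because it is poorly expressed or cannot bind RNA. It would need to lose most of its abundance or binding in both lines. H204 coordinates the catalytic iron, and replacing it is a standard way to disable catalysis while largely preserving the fold and RNA-binding surface. That makes this explanation unlikely, and an ALKBH5 blot of the same transfections is a simple confirmation.

Could lower YAP RNA itself explain the lower m6A signal? We normalise to input, so halving the transcript should not halve its enrichment.

Our best reading is therefore that ALKBH5's demethylase activity lowers YAP methylation and mRNA, with CTGF and Cyr61 falling as YAP output drops. Since methylation and abundance fall together, m6A may normally stabilise this transcript, perhaps through an IGF2BP reader, although an indirect effect on transcription remains possible.

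The most useful next step is to measure YAP mRNA decay with all three constructs, by actinomycin D chase or metabolic labelling, alongside YAP pre-mRNA. If stability explains the effect, we expect a roughly halved half-life with wild type alone and unchanged pre-mRNA. We would then map and mutate the m6A sites to test directness. If pre-mRNA falls instead, we should look upstream at transcription.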